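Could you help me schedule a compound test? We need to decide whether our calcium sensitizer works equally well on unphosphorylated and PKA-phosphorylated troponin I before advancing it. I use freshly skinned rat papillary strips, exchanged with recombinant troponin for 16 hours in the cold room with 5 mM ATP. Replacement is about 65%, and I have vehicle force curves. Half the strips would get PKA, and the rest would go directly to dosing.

Dephosphorylate both arms after exchange, just before use. Otherwise your "unphosphorylated" arm may carry roughly 1 mol Pi/mol, probably topped up overnight by the strips' own kinases, and the compound could falsely appear indifferent to phosphorylation.

Rinse into rigor buffer without ATP or EGTA, containing 1 mM MnCl₂, and add lambda phosphatase (3,000 units/mL, one hour, room temperature). Return to relaxing solution, wash thoroughly and promptly record new baselines before PKA or dosing. Other proteins will lose phosphate too. This rests on limited data, so check for below 0.1 mol Pi/mol by Phos-tag.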